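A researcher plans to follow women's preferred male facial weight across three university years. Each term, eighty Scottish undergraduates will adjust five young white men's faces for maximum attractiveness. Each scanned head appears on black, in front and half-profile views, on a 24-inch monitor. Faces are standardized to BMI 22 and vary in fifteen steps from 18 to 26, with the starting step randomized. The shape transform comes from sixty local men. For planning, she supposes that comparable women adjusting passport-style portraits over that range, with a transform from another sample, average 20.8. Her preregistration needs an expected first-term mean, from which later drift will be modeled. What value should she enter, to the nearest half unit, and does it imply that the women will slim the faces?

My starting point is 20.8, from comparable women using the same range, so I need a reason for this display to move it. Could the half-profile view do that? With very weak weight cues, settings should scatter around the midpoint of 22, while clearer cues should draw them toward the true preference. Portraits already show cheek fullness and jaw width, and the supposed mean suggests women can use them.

That argument, though, assumes one true preferred weight that every display measures more or less precisely. I have nothing to support that assumption. The most attractive shape from the front need not be the most attractive at an angle, and these heads are scans as well. The optimum itself could move, and I could argue it either way.

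No amount of thought would give me the direction, so here I have to rely on what little experimental evidence there is on these displays. With 3D heads in front and half-profile views, women choose male faces about one and a half BMI units heavier than with frontal photographs, enough to erase the apparent preference for slimming. Different raters or a different transform sample matter far less. The reason remains unexplained, and I would not extend this beyond young white male faces.

Starting from 20.8, that brings me to just over 22. I would enter 22.0 and predict essentially no slimming. Because indifferent responding would also average 22, I would pilot a shifted slider range and see whether the settings stay put. I would also give those pilot raters frontal portraits, to confirm the format gap locally.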